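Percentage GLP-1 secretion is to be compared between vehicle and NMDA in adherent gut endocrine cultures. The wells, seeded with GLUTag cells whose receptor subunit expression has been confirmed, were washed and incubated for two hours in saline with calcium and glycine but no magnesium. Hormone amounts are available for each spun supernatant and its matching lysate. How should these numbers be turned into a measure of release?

Use the ordinary percentage, and keep the buffer as it is. Cells release an amount S and retain an amount L, so their total is S + L and percentage secretion is 100 × S / (S + L). This holds provided the cells that supplied S remain to supply L. Established primary crypts can break that condition by detaching without Mg²⁺, which shrinks L and inflates the ratio. These wells contain GLUTag cells, however, which tolerate its omission. The formula therefore stands, and NMDA can be compared directly with vehicle.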